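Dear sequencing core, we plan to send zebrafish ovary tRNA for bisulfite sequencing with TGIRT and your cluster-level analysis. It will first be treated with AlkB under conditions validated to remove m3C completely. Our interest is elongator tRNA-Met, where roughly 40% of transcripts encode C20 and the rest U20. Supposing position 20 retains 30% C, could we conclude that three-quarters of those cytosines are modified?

Thanks for asking. One might worry about m3C at this position, but your validated AlkB step takes care of it.

Your calculation, however, assigns a whole pool's signal to one subgroup. That works only when the remainder contributes nothing, and otherwise it magnifies whatever they contribute.

The remainder here may carry a modified uridine, probably acp3U, which outlasts AlkB and is often reported as C after TGIRT. If half your U20 transcripts were misread, they would supply the entire 30%. Your three-quarters could really be zero, so even "modified cytosine" would claim too much.

Please send enough RNA for untreated and AlkB-only libraries too. We'll distinguish members at other positions and measure the U20 miscall rate without bisulfite. If they can't be distinguished, we'll look for AlkB-resistant mismatches in clusters encoding only U20. We would call m5C only if retention clearly exceeds the uridine contribution or persists in independently assigned C20 reads.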